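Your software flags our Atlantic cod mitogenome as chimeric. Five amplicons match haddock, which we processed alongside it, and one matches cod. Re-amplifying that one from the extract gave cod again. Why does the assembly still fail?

It fails because five of the six amplicons are still haddock. The one you repeated appears to be correct, so confirming it left the chimera unchanged. Most likely, haddock template or products got into the other five during processing, or their tubes or files were swapped.

Check the file names and plate map first, and compare those five with your own haddock sequence. An exact match points to that sample, and if its assembly contains cod segments, you may have a simple swap.

Otherwise, reamplify the five from the cod extract with fresh reagents and a no-template control, keeping haddock DNA and old PCR products away. You can try one first to save money.

- If it comes back as cod, the error was in the original run, so redo the other four.
- If it gives haddock or mixed peaks with a clean blank, the extract probably contains both species and those primers favour haddock. Re-extract from the inside of the tissue with a clean blade.
- If the blank amplifies, replace the water, master mix and primer dilutions.
- If a fresh extract still gives haddock, check the specimen's identity with a nuclear marker, and your primers against a cod reference.

BLAST each new amplicon before reassembling, and remove the old haddock reads from the input folder, or the flag may return.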